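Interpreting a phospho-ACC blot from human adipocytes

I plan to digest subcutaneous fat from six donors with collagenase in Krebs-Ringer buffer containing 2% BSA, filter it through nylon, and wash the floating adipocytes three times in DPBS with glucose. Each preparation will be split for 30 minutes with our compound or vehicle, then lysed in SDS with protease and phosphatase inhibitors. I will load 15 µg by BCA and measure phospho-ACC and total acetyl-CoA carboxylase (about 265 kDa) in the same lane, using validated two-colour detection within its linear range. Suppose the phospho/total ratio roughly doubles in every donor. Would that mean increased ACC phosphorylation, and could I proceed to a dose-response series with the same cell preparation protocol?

The treated and vehicle samples share a donor, a digestion, a filtration and three washes, and separate only for the final 30 minutes. Donor variation and collagenase stress can therefore move the baseline, but cannot readily produce a consistent difference within pairs. Isolation may itself activate AMPK, although a raised baseline would tend to compress the response.

The most plausible shared fault is albumin carried over from the digestion. Adipocytes contain little protein for their volume, so residual BSA can contribute appreciably to a BCA reading, and 15 µg loaded need not be 15 µg of cellular protein. That would matter for a claim about ACC abundance per microgram. Here, however, phospho-ACC is divided by total ACC in the same lane, so underloading affects both signals equally and cancels. Albumin also runs near 66 kDa, far from ACC, and gives no reason to add washes that would cost fragile cells.

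Incomplete transfer of a 265-kDa protein cancels in much the same way. Saturation and channel interference are covered by the validated linear detection, while SDS lysis with inhibitors limits changes after harvest. The ratio could rise through selective loss of unphosphorylated ACC, but losing about half the pool in 30 minutes is implausible and would be apparent in the total channel.

The measurement does not distinguish direct AMPK activation from energy stress or reduced dephosphorylation. The proposed claim, however, is only that phosphorylation increases, and neither that claim nor a dose-response series depends on knowing the route.

Yes, a doubling in all six paired preparations would mean increased ACC phosphorylation at the site your antibody recognises, and I would be confident in that interpretation. Proceed to the dose-response series with the same cell preparation protocol.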